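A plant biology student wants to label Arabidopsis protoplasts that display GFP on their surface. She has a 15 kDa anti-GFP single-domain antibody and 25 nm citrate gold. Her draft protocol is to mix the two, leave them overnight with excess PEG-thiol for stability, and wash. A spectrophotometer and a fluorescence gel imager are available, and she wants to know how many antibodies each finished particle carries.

**Question 1. Which change to her draft matters most, and why?**

She should give the antibody a sulfur-terminated PEG linker before it meets the gold. Protein held only by adsorption can become undetectable after a night in excess thiol followed by washing, probably because the thiol takes its place. Adding it first, staying below saturation and relying on native cysteines are no guarantee. With the linker, she can plan on retaining around half.

**Question 2. How should she prepare the particles and their control?**

She reacts 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate with the antibody at 20:1 in HEPES-buffered saline, pH 8.6, overnight at 4 °C. She mixes the product with bare gold for two hours at 4 °C, starting near 50 antibodies per particle and titrating to avoid aggregation. Excess 5 kDa methoxy-PEG-thiol goes in next, overnight at 4 °C, followed by centrifugal washes.

Unmodified antibody gets identical treatment, since the evidence for the loss is limited and not every laboratory sees it. Assaying supernatants before and after backfilling will show when any protein leaves.

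**Question 3. How does she find the loading and confirm that it is useful?**

She obtains the washed particle concentration from absorbance at 450 nm, using 1.1 × 10⁹ M⁻¹ cm⁻¹. At 25 antibodies per particle, 2 pmol of gold would supply 0.75 µg of protein, which guides her gel loading. She strips a known amount with DTT, heats it with SDS at 95 °C for 15 minutes, and pellets the gold. The supernatant goes on SDS-PAGE with a fluorescent stain, beside both unmodified and PEGylated standards because PEG alters migration.

Loading equals (protein mass in grams / 15,000 g/mol) / moles of particles represented in the lane. An empty lane gives only an upper bound, set by the faintest visible standard. Finally, she compares protoplast binding with PEG-only particles, since capturing soluble GFP could overstate performance on cells.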